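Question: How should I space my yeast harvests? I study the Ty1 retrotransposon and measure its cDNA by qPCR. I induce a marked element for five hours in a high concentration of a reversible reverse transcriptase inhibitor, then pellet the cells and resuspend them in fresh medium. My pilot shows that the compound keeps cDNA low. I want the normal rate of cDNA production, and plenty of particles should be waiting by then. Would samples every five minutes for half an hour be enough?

Best answer: That window could end before much happens. Reversible binding to an enzyme does not ensure quick recovery inside cells. With HIV-1 vectors in cultured human cells, cDNA synthesis can remain depressed for hours after high-dose nevirapine is removed, beyond what particle decay alone predicts. That evidence is thin and may not carry over to yeast or your compound, but I would plan for a slow rise and check.

Split the culture into no drug, temporary drug and continuous drug, and pellet and resuspend all three alike. Assay early and late products, if your primers distinguish them, at resuspension, hourly and the next morning. Express every value relative to the same untreated sample.

A rise above the continuous-drug culture shows a restart. Compare its slope with the initial rise in untreated yeast to judge how complete that restart is. If it lags, try additional washes and shorter exposures. Improvement with washing suggests carryover, while a deficit that grows with exposure suggests loss of competent particles. Until recovery proves prompt, take your normal rate from untreated cells.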